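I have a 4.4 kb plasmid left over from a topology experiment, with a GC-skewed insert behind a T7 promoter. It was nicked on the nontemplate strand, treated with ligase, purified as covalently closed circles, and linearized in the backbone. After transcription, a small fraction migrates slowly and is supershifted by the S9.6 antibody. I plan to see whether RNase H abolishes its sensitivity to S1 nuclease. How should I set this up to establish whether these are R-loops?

A hasty result would credit every S1 cut to an R-loop, although excess S1 also attacks ordinary duplex DNA. Your RNase H comparison, with an untranscribed control, is the right way to separate the two.

That comparison can reverse when an R-loop starts at a nontemplate nick. The loose strand can fold on itself, so RNA removal exposes the template and increases cleavage. However, you sealed your nick and selected closed circles. Your displaced strand is continuous and held by duplex on both sides, so it should reanneal when the RNA goes. Proceed as you planned.

1. Titrate S1 on untranscribed linear DNA, and choose a dose that leaves it essentially intact. This keeps background cutting low.
2. Prepare transcribed and mock-transcribed samples with equal amounts of DNA, omitting the polymerase from the mock. Clean them up identically, without heating them enough to disturb hybrids.
3. Split each sample, and incubate one half with RNase H and the other with buffer alone.
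4. Reserve an aliquot of each half for S9.6 binding. Loss of the supershift after RNase H confirms that the hybrid was removed.
5. Divide the remainder, and incubate it with or without S1 in a suitable buffer. Keep the time and temperature constant across tubes.
6. Stop the reactions with EDTA, remove the protein, and run all eight samples on one native gel beside a ladder.
7. Measure the slow material and any cleavage products as fractions of each lane, and subtract the matching mock values.

S1 alone should mainly remove the slow material. It may produce few full breaks, because the hybrid protects the template strand. After RNase H, the transcribed DNA should migrate and resist S1 much as the mock does. You can read that outcome in the usual way, as evidence of R-loops. If sensitivity persists, first check whether digestion of the RNA was complete.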